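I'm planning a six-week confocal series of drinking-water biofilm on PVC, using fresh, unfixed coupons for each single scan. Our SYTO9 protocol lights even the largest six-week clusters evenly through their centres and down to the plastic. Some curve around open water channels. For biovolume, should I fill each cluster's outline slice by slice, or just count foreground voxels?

Cumulative bleaching would be the common worry, but you never rescan a coupon.

Your choice turns on whether the stain gets all the way in, because anything a reagent misses is left out of the total. Coarse cellulose, for instance, can yield too little sugar on analysis, probably because acid is slow to enter it. Pipe biofilm clusters can similarly appear hollow, probably for want of dye, making growth resemble a plateau. Filling outlines is an attempt to allow for that.

But this requires unstained interiors, and even your biggest, oldest clusters are bright throughout. Filling would restore nothing and might count water channels as biomass. Just count foreground voxels, multiply by voxel volume, and divide by imaged area.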